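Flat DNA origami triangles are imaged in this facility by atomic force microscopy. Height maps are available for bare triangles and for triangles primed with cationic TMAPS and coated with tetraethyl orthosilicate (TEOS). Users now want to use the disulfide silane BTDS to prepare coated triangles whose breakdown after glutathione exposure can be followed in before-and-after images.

Most people would first mix plenty of BTDS into the existing TEOS recipe. However, even outnumbered five to one, TEOS can make the coating resistant to glutathione, probably by forming a permanent network ahead of the slower BTDS.

1. Exclude TEOS, so that the shell depends on cleavable bridges.
2. Multiply origami concentration, volume, and nucleobases per triangle, because doses are set per nucleobase.
3. Prime 50 nM triangles with six equivalents of TMAPS. Rotate for four days with 125 equivalents of undiluted BTDS, which offsets slow growth.
4. Give paired samples three hours with or without fresh 10 mM glutathione, then wash. Pairing distinguishes cleavage from poor coating.
5. Expose both, plus bare and TEOS controls, to magnesium-free Tris-acetate-EDTA for at least three hours. Height alone can mislead because silica may remain after protection ends.
6. Restore magnesium for adsorption to mica, and image. Only bare and reduced BTDS triangles should be broken. Increase dose and time if unreduced ones fail.
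7. Test any blend likewise, because evidence is sparse and laboratories disagree.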